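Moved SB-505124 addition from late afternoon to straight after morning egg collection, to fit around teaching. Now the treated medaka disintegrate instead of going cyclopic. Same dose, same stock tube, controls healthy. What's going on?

You are most likely treating them too young. Medaka given SB-505124 before the blastula stage can disintegrate, even though zebrafish tolerate dosing that early. Medaka spawn around lights-on, so late afternoon meant roughly blastula stage, whereas you now dose during early cleavage. Why this kills them is unknown, though a stronger Nodal block or off-target toxicity during cleavage is possible. Less likely, freshly handled eggs are taking up more drug.

To check, split one morning's eggs into these groups of 15 to 20, with matched DMSO controls:

- Give one the usual dose straight after collection, and note when they fail. Death during cleavage suggests toxicity, while failure during epiboly could be either toxicity or a stronger Nodal block.
- Give another the usual dose at stage 10 to 11, about six to eight hours after fertilization at 26 °C. If cyclopia returns, timing is the answer. If these also die, make fresh stock.
- Give two more a half and a quarter dose in the morning, to see whether that slot is usable, though there may be no early dose that gives both survival and cyclopia.

The surest fix is to collect in the morning, keep the eggs in drug-free medium and dose once they are blastulae, perhaps with a colleague adding a prepared aliquot. Alternatively, hold the eggs at about 20 to 22 °C so that they reach that stage after teaching, keeping controls alongside and confirming the phenotype once. Either way, dose by stage, and remove any eggs still in cleavage or carried over from yesterday.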